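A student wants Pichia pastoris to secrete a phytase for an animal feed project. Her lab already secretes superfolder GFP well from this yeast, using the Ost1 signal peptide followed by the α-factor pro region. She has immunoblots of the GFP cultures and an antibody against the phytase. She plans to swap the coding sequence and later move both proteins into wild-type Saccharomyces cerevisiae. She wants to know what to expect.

**1. Does success with GFP settle the phytase design?**

No. Leader rankings change with the protein, even among fluorescent proteins, and the complete α-factor leader can beat her hybrid. She should build single-copy integrants with Ost1 alone, the hybrid and the complete α-factor leader. She should then immunoblot medium and cells, and check cleavage by size or mass spectrometry, because the most abundant product may be incompletely processed.

**2. Should the GFP keep its leader in S. cerevisiae?**

No. She should join it directly to Ost1, preserving signal peptidase cleavage. The pro region mainly helps this GFP enter the endoplasmic reticulum (ER) after translation, and cotranslational Ost1 makes that help unnecessary. Although the hybrid speeds ER export and suits Pichia, it yields less in wild-type S. cerevisiae, where the receptor Vps10 sends more of its product to the vacuole.

**3. How far can she trust that prediction?**

The mechanism rests on one reporter, and results differ between labs. She should confirm the ranking in each host at her intended expression level.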